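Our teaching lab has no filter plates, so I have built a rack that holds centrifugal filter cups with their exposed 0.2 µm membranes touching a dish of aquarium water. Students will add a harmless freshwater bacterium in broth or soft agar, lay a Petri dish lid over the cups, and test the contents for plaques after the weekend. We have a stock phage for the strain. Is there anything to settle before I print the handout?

Have students seal each cup with adhesive PCR film. Beneath a Petri lid, cups can lose liquid that the dish does not replace, leaving weak broth yields and possibly nothing from agar. Closed cups still admit phages, and limited air need not stop amplification.

1. Fill cups with host in broth or 0.5% agar, each containing 1 mM CaCl2, and mark the levels.
2. Hold each cup by its sides and stick film around the entire rim.
3. Rack the cups with their membranes touching the water, cover the dish, and Parafilm the joint.
4. Shake gently at the host's usual temperature.
5. Inspect the marks, and repeat any shrunken cup with a tighter seal.
6. Loosen agar with 100 µL of phage buffer, pass each enrichment through a fresh filter, and plate for plaques.

This advice is extrapolated from limited evidence in plates, so rehearse with your stock at 10^6 PFU/mL in the dish. Cup titre divided by dish titre should approach one without bacteria and greatly exceed one with them.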